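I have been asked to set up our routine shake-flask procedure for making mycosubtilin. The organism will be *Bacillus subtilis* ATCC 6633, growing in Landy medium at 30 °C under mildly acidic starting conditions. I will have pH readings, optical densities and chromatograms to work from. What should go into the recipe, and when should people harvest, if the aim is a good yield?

The buffer deserves my attention first. By habit I would match pKa to pH and take MES off the shelf, but that would cost most of the product. From a start at pH 6.5, this strain makes roughly six times more mycosubtilin in Landy flasks with 100 mM MOPS than with 100 mM MES.

Could I rescue MES by managing the pH more closely? No, the reagent suppresses production even at an unchanging pH, although drift may account for part of the difference between flasks. I can't count on a fresh bottle either, since it is unresolved whether MES or a contaminant does the harm.

So my procedure needs these steps.

1. I will weigh out MOPS free acid at 20.9 g/L, which gives 100 mM, and use no MES.
2. I will bring the medium to pH 6.5. Starting at 7.0 is tempting because it is nearer the pKa of MOPS, but it gives less mycosubtilin, and both product and biomass then decline in stationary phase.
3. I will inoculate, shake at 30 °C, and log pH and optical density. I should expect nearly one unit of drift. That is slightly worse than MES would allow, and I can accept it.
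4. I will integrate mycosubtilin and surfactin separately and keep sampling into the third day. Mycosubtilin holds up under these conditions, but surfactin takes off after about two days and can pass it. Reading both curves is a reasonable way to fix our harvest time.

I should not write this up as a rule for every culture. The penalty isn't established for other strains, media, starting pH values or lots, or for weaker or blended buffers. Anyone wanting MES there can compare it with MOPS and unbuffered flasks.

Our standard recipe will specify 100 mM MOPS and a starting pH of 6.5.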